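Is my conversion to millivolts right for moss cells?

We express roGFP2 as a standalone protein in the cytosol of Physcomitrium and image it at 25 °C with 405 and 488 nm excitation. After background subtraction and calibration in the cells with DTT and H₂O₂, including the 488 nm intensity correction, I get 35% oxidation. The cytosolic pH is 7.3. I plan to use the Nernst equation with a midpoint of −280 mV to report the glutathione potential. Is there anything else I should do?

Yes, your conversion is right, and you can go ahead with −280 mV.

That midpoint becomes questionable when people carry it over to a fusion such as GRX1-roGFP2. Attaching glutaredoxin to the N-terminus changes the sensor protein and, on limited evidence, lowers its midpoint by around 10 mV. You express roGFP2 by itself, which is the protein that the customary value describes. The moss's own glutaredoxins help it equilibrate with glutathione, but as separate catalysts they do not change its midpoint.

At 25 °C, with OxD as the oxidized fraction, the calculation is:

E = −280 + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7)

Your OxD of 0.35 contributes −8.0 mV, and the pH term contributes −17.7 mV, giving about −306 mV. You may also see −278 mV quoted for free roGFP2, but that small difference is unlikely to affect your interpretation.

Your reading is comfortably inside the reliable range of roughly 10–90% oxidation. Report the potential together with the midpoint and pH you used.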